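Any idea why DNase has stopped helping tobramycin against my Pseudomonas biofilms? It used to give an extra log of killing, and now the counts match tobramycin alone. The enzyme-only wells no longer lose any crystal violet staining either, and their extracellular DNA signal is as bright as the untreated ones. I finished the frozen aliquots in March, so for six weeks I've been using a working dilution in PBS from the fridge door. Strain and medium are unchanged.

Your DNase has almost certainly lost activity. Dilute DNase I keeps poorly in the fridge, especially without stabilizing calcium, and the unchanged DNA signal fits.

- Make fresh stock at 5 to 10 mg/mL in 20 mM Tris, pH 7.5, with 1 mM calcium chloride and 50% glycerol. Store single-use aliquots at −20 °C.
- Dilute on the day without vortexing, and make sure the treatment contains magnesium and calcium. Match these across all wells and to earlier runs, because they antagonize tobramycin.
- Before repeating, incubate old and fresh enzyme with 1 µg of DNA in DNase buffer for 15 minutes at 37 °C, then run a gel beside undigested DNA.

If fresh enzyme digests DNA in buffer but leaves biofilms untouched, repeat that test in your treatment medium.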